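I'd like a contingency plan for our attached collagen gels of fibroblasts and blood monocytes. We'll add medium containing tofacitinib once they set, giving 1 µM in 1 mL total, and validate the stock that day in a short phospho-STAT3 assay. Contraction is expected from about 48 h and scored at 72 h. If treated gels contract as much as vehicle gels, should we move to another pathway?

A dead stock would be most people's first suspect, but your validation will cover that. What it won't cover is your reliance on one intervention, at one moment, to probe several days of biology. Where one phase of a response leads into another, blocking a signal from the outset needn't have the same effect as interrupting it midway.

Your sole intervention comes about two days before contraction, and in this system that schedule misses a strong effect. Tofacitinib given then leaves the gels contracting, whereas giving it at 24 h nearly abolishes the response. You would be walking away from a pathway that matters. Drug loss, adaptation and opposing early effects on monocytes are all untested explanations. Nor is later always better, since TGF-β receptor blockade works at 0 h and fails at 24 h.

Before changing pathways, compare addition times. Prepare triplicates per donor for vehicle, drug at 0 h, and drug at 24 h only. For the last, add 10 µL of 100 µM tofacitinib without changing the medium, and match vehicle across arms at both times. An arm dosed twice can help separate fading activity from an effect of early exposure, but cannot replace the gels left untreated for a day. If the delayed dose also disappoints, confirm phospho-STAT3 suppression in parallel gels before accepting the negative.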